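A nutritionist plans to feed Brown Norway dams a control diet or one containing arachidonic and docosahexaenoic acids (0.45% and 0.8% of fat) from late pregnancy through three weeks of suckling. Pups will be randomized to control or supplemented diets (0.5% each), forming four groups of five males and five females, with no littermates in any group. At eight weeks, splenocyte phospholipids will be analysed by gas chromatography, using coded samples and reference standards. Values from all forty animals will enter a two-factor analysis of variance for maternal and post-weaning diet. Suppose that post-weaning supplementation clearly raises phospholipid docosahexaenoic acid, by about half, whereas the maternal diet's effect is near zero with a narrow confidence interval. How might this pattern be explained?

The obvious reading is that splenocyte membranes reflect the recent diet. Between weaning at three weeks and sampling at eight, the pups grow several-fold, lymphocytes are produced and replaced, and phospholipid fatty acids are continually exchanged. Docosahexaenoic acid acquired through the placenta or milk is therefore diluted and replaced, while the post-weaning supplement keeps supplying it.

Could pooling the sexes have concealed a maternal effect? Females can have somewhat higher docosahexaenoic acid levels, but every group contains five of each sex, so a baseline difference cancels from the diet comparisons. It would only add scatter, and the narrow confidence interval shows that scatter is not hiding a substantial average effect. An effect confined to one sex would still appear at half its size. True cancellation would require the maternal supplement to raise levels in one sex and lower them similarly in the other, which is implausible.

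The straightforward explanation holds. Continuing intake raises splenocyte docosahexaenoic acid by about half, whereas any enrichment from the mother has washed out during the five weeks since weaning.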